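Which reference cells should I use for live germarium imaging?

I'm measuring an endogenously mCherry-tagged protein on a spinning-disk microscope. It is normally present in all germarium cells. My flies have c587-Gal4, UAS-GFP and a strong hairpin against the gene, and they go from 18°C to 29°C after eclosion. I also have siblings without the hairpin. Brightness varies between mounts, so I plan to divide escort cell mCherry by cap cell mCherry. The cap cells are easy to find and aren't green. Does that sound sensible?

**Best answer**

Use germ cells as the reference, and measure cap cells as a likely site of knockdown. With c587, RNAi can deplete them along with escort and early follicle cells, even on your temperature schedule. The probable causes are Gal4 activity too faint to show as GFP and earlier expression in larval precursors. A live tag is subject to this just as an antibody stain is. If your denominator falls, real escort cell depletion will look small or disappear.

Subtract background, then divide each somatic cell type's mCherry by that of germ cells at a similar depth. Divide this ratio by the ratio for the same cell type in identically treated siblings to get the fraction remaining. Identify cap cells by position and shape or a Gal4-independent marker.

Image some flies before the shift, and repeat with another hairpin. The cap cell evidence is limited and qualitative, so there is no standard correction factor, and a stable protein might persist. If their signal does drop, include them among the possible sources of any phenotype.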